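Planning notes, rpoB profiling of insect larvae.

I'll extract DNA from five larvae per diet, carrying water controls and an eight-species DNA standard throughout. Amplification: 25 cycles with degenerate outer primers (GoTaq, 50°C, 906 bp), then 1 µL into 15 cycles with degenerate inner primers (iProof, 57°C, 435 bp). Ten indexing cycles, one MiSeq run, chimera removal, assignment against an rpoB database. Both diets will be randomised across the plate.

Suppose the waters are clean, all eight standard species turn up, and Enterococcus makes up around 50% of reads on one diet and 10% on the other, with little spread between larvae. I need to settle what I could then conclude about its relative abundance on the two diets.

Read proportions reflect starting template multiplied by each taxon's efficiency of extraction and amplification. Degenerate primers match some rpoB sequences better than others, and nesting adds a second set of binding sites where that can happen. The indexing cycles use common adapters and should add little. So 50% of reads need not mean 50% of cells, and the distortion could be greater than with a single PCR.

Would that affect the comparison? These biases belong mainly to the sequence and protocol, which are shared between diets. If Enterococcus is favoured, it is favoured in both. Going from 10% to 50% takes its ratio to everything else from 1:9 to 1:1, a ninefold change, and a constant bias cancels from that figure. For example, with threefold over-amplification the true shares would be about 25% and 3.6%. With threefold under-amplification they would be 75% and 25%. The ordering is the same.

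To create the whole gap, the communities would have to differ so that Enterococcus's average advantage over its neighbours changed about ninefold with diet. That is a large, diet-specific effect, and nothing here suggests it. Recovery of all eight standard species argues against widespread dropout, and their read shares will give a rough measure of the skew. Clean waters, randomised positions and close agreement between larvae make contamination, plate effects and chance amplification poor explanations.

Conclusion: Enterococcus is substantially more abundant, relative to the other bacteria, on the first diet. I will report about 50% versus 10% of rpoB reads, a fivefold difference in read share, with individual larvae plotted and the larva as the replicate. Five per diet with no overlap gives a two-sided exact Mann–Whitney p of about 0.008. The claim concerns community share, so it does not depend on total bacterial load. The nested protocol can stay as planned.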